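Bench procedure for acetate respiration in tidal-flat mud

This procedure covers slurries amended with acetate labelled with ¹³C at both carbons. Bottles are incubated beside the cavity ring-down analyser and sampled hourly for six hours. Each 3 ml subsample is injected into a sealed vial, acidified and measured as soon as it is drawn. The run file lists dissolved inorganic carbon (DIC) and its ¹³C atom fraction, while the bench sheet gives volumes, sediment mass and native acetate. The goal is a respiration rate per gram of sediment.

These readings arise as microbes oxidise labelled acetate and release its carbon into the water, from which acid drives it out as CO₂. When subsamples are stored, cells can go on making labelled CO₂ even after poisoning with mercuric chloride, and vials must be checked against substrate loss in paired frozen aliquots. Here each subsample is measured as it is drawn, so there is no storage period and a direct fit is appropriate.

1. Calibrate the readings against DIC and isotope standards, because the calculation depends on both concentration and isotopic composition.
2. Calculate excess ¹³C as E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). This removes the ¹³C that would be present without the tracer. The first reading should lie near zero.
3. Multiply E by the water volume in the bottle at that time, and add the excess ¹³C in headspace CO₂ and earlier withdrawals. Carbon that has left the water was still respired and belongs in the total.
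4. Plot the totals against time and fit a line to the linear interval for each bottle. Later points may level off as acetate runs low, and including them would understate the initial rate.
5. Divide each slope by the labelled fraction of the acetate pool, because microbes also respire the native acetate listed on the bench sheet.
6. Divide by the dry mass of sediment, so that slurries of different dilution can be compared. The result is carbon respired per gram per hour. Halve it if you want acetate equivalents, since each molecule has two carbons.
7. Report the mean and variation across bottles, because the bottle is the independent replicate. Include the temperature and added acetate concentration, which both affect the rate, and state that analysis was immediate.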